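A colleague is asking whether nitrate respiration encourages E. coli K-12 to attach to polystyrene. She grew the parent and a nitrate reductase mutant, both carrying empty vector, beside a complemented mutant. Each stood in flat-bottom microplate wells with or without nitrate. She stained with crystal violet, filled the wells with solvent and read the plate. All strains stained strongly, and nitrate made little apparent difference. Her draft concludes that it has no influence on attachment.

The conclusion is premature, because each reading combines the ring at the liquid surface with the film on the oxygen-poor bottom. Nitrate may affect mainly the bottom, while an empty vector can enlarge the ring. If the bottom supplies a fraction f of the untreated signal and alone changes k-fold, the total changes by 1 + f(k − 1). With f at 0.1, a tripling appears as just 1.2-fold.

She should repeat the assay, giving the first two steps the most care.

1. Add plasmid-free parent and mutant, to test the gene and expose any shift from the vector or its selection. Grow every strain in 200 µL, with and without nitrate.
2. Stain and dry the wells. Before adding solvent, photograph them from the side and below, and score ring and bottom individually.
3. If rings dominate or differ among strains, place 50 µL of 30% acetic acid on each bottom, avoiding the walls. Cover for 15 minutes without shaking, then move it all into 50 µL of solvent in a new plate.
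4. Dissolve the wall stain in 250 µL for 15 minutes and transfer 100 µL.
5. Read at 590 nm against identically processed blanks. Multiply each corrected absorbance by its dilution factor and extraction volume, which means 2 × 50 for the bottom and 1 × 250 for the ring.
6. Compare the strains' nitrate responses for bottom, ring and total, having named the primary measure in advance.

The two-stage extraction is untested. She should check that it clears the bottom, spares the ring and sums to whole-well extracts of parallel wells. If it fails, she can quantify bottom images. Measuring nitrite will confirm complementation independently. The vector effect is known from Shewanella, and her new controls will show whether it occurs in K-12.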